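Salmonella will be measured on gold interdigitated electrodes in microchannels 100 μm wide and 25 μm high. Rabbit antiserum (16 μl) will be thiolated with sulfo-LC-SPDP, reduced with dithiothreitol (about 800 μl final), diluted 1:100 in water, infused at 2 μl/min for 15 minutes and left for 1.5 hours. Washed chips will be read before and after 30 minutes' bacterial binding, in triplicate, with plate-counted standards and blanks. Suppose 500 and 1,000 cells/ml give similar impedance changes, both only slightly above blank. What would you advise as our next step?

Thiolated antibodies attach to gold, and the cells they capture alter the impedance between the electrode fingers. The signal therefore depends on both the coating and the number of cells reaching it.

The overall antiserum dilution of 1:5,000 raises the question of whether there is enough antibody to coat the electrodes. Assuming roughly 10 mg/ml IgG in serum, the working solution contains about 2 μg/ml, and the 30 μl infusion delivers about 60 ng. A centimetre of channel floor has an area of 0.01 cm² and needs only around 3 ng for a monolayer. Flow continually replenishes this shallow channel, so supply is unlikely to be limiting. A stronger solution would also leave the proportion of specific antibody among the serum proteins unchanged.

Cells are much scarcer. If the sample also flows at 2 μl/min, only about 30 or 60 cells pass through in 30 minutes, and only some will be captured. Without flow, there would be far fewer. Small, overlapping responses in triplicate are what one would expect near the detection limit.

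I would keep the coating as it is and run plate-counted standards in tenfold steps from 10³ to 10⁷ cells/ml, with blanks. Use that curve to establish the working range and a detection limit at three standard deviations above the blank mean. If you need to measure 500 to 1,000 cells/ml, concentrate the sample into that working range first.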